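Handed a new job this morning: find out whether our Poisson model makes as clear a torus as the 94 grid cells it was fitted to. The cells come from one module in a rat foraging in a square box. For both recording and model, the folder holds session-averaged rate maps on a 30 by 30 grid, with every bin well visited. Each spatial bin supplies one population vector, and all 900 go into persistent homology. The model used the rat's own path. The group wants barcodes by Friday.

Is there anything here that could favor one side before I even compute a barcode? There would be if I were picking time points. Recorded tori show best in the most active moments, probably because those mark peaks of shared oscillations, while plain Poisson tori show best in random moments. I would then need both selections on both datasets, plus an oscillating simulation.

But my points are places. Each averages over the visits to one bin, and I am keeping all 900. No rule is choosing among moments, so I have no rule to vary, and the ordinary comparison will do.

I will smooth and normalize both sets of maps identically, project each onto six principal components, and compute homology through H2. I am looking for two long H1 bars and one long H2 bar that overlap in scale. For a baseline, I will shift each cell's spikes in time independently, rebuild the maps, and rerun everything. Friday's figure will show the two barcodes against their shuffles, labeled as the topology of the averaged maps.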